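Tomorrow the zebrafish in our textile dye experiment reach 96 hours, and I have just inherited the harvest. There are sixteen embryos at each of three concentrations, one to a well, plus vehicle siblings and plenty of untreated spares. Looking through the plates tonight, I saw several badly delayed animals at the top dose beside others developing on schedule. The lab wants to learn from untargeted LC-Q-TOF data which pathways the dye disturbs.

A quick harvest into one tube per dose could have me reporting the chemistry of delayed development as the dye's specific action. The delayed animals may be metabolically far from their siblings, and once they are mixed I can never separate their contributions.

I will score every survivor and freeze it alone. There should be enough material, since one larva milled in 500 µL of 80% isopropanol can equal ten for quality-filtered features on a sensitive instrument. Success elsewhere has been uneven, so the spares go first, at one, two and ten per extraction. Unless singles clearly sacrifice coverage or metabolites we need, I will run 8–12 individuals per condition, delayed and normal alike. Remaining controls can be combined for quality control and diluted to one larva's worth.

With scores attached, I can see whether delay drives the leading principal components and search later ones for dose patterns. Should the top dose show fewer rising features and ever more falling ones, I will suspect general toxicity and base the pathway interpretation on a lower concentration.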